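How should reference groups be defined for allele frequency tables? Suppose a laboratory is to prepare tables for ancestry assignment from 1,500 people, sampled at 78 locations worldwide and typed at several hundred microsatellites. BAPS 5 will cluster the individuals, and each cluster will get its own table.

Every partition of sampling locations is also a partition of people, so their log marginal likelihoods are comparable given identical individuals, loci and model. Use this, because in such data a modest maximum K can make BAPS 5 miss about half the clusters, leaving tables that pool distinct groups. Cluster the locations ten times at K = 30 and record the best score. Then cluster individuals, starting from that partition or raising K into the high hundreds. Build the tables once the individual result matches or beats the recorded score.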